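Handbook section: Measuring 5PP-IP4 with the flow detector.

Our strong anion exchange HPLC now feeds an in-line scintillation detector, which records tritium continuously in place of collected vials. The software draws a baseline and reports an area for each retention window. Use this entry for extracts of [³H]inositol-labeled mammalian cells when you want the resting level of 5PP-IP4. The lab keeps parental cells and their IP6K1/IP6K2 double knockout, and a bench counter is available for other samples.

The natural first move is to draw one window between the major IP5 peak and IP6 and call its area 5PP-IP4. That window holds two minor peaks that respond oppositely to IP6K loss. Even the correct peak appears to include a second species, which a radioactivity detector cannot distinguish.

1. Verify that IP6K3, IP7 and IP8 are undetectable in the double knockout. Any surviving IP6K would put real product into your control.
2. Label both lines together for about five days in inositol-free medium with dialyzed serum, so their pools are comparably labeled. Extract with cold 1 M perchloric acid and count the lipid fractions on the bench.
3. Locate both peaks with standards. Incubate recombinant IP6K1 with labeled I(1,3,4,5,6)P5 and an ATP-regenerating system for 5PP-IP4, or with labeled IP6 and ADP for I(2,3,4,5,6)P5.
4. Give each peak its own window, because everything else depends on this. The earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak grows in the knockout and can conceal the drop in 5PP-IP4. If the flow cell blurs them together, collect narrow fractions instead.
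5. Divide each area by its sample's lipid counts to allow for differences in labeled material, then by the matching parental value. Perform at least three experiments.
6. Call the knockout-to-parent ratio in the 5PP-IP4 window R, and report 1 − R as the IP6K-dependent share. This can be most of the peak even in untreated cells, so never discard the peak as background. The calculation assumes a constant contaminant and understates the share if it rises.
7. Record the remnant as unidentified. It does not by itself show surviving kinase activity. DIPP phosphatase digestion could test whether it contains a pyrophosphate.
8. Check the assignment on a polyacrylamide gel after treating cells with 10 mM sodium fluoride for one hour to block turnover. Parental cells should accumulate 5-IP7, IP8 and probable 5PP-IP4, and the knockout only the PPIP5K product 1-IP7.

Evidence for this pattern is limited to one line and one separation method, so determine R for your own cells and gradient.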